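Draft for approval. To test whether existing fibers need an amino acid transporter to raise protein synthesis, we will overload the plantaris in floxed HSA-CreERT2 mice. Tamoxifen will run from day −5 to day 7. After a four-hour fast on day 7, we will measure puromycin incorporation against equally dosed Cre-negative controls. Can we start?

Comments. A single promoter defines your target while the tissue remodels, and remodeling can expand other populations that share a marker. A zebrafish pacemaker reporter, for example, also labels heart-covering cells, which accumulate in certain mutants and mimic pacemaker tissue.

Here, satellite cell progeny activate HSA as they differentiate, and may lose the transporter, probably before fusing. Defective fusion can blunt protein synthesis, which you would misread as a fiber defect. Evidence across labs is mixed, but count on specificity only while satellite cells are quiescent.

1. Dose daily on days −18 to −14, then stop entirely.
2. Check sorted myogenic cells, including differentiating ones, on days 3–7, and lengthen the washout if you find tamoxifen-dependent recombination.
3. Measure transporter expression restored by fusion, using in situ hybridization.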